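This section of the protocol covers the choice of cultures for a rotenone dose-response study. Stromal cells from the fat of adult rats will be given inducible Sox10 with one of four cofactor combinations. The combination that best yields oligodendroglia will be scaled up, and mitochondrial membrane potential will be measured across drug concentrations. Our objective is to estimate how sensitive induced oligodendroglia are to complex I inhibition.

The customary choice would be the culture with the largest O4-positive fraction, but that criterion admits incompletely converted cells. Sox10 by itself makes these stromal cells multiply and acquire O4 while remaining unbranched and vacuolated. A dose-response curve from such a culture would be attributed to the wrong cell type.

The selection endpoint will instead be the density of small, branched cells immunopositive for myelin-associated glycoprotein (MAG). Each plate will carry empty-vector and Sox10-only references. At least three to four weeks must pass before any assessment, and final counts will be made on day 42, when colonies are prominent in cultures given Sox10, Olig2 and Zfp536. O4 will serve as corroboration, along with strong induction of Mbp and Mog mRNA over the references.

The phenotype depends on continued induction, so all wells will receive the same doxycycline concentration through the end of the drug assay.

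We will scale up the combination with the highest endpoint, provided it clearly surpasses both references. If none does, rotenone testing will be postponed and the combinations revised.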